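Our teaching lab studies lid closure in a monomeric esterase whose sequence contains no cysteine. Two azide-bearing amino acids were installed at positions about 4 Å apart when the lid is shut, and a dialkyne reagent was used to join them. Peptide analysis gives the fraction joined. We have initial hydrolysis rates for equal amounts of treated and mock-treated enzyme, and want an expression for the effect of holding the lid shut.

Each measured rate is a population average. Let U be the activity of free enzyme and L that of locked enzyme. If a fraction f of the control is locked and activities add linearly, its rate is

v₀ = fL + (1 − f)U.

The term f matters when closely spaced cysteines form their own disulfide, which may persist in routine DTT and cap apparent activation at 1/f. This esterase has no cysteines, and two azides do not join each other under assay conditions. Therefore f = 0 and v₀ = U. The mock treatment is the correct baseline, with no reductant titration required.

For a treated sample with joined fraction c, assuming that unjoined molecules retain normal activity,

v₁ = cL + (1 − c)U.

Dividing by v₀ and rearranging gives

L/U = 1 + (v₁/v₀ − 1)/c.

Subtract the enzyme-free hydrolysis rate from both measurements, insert your measured c, and calculate L/U for each independent preparation. Report the mean and spread. When joining is complete, the expression becomes the ordinary ratio v₁/v₀.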